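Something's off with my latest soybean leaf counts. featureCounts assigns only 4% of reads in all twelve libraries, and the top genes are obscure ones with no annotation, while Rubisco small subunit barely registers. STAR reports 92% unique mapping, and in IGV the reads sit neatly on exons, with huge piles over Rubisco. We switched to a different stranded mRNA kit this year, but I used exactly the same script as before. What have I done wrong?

Your strand setting is almost certainly backwards for the new kit. featureCounts is discarding the real sense reads and counting only those antisense to your transcripts or overlapping a gene on the opposite strand, which explains both the missing Rubisco and the obscure top genes. Your alignments are fine, so you only need to recount.

1. Run featureCounts on one BAM three times, with -s 0, -s 1 and -s 2. The correct stranded setting should assign roughly 70 to 90% of uniquely mapped reads, close to the unstranded result. Most dUTP kits need -s 2, while forward-stranded kits need -s 1.

2. Confirm against the kit manual, or color the alignments in IGV by first-of-pair strand (read strand for single-end data). If read 1 runs opposite to the Rubisco gene, use -s 2.

3. Recount all twelve libraries and redo everything downstream. For paired-end data, recent versions need both -p and --countReadPairs to count fragments.

If all three settings give low assignment, look at the .summary file. A large Unassigned_NoFeatures count would then point to the annotation, so check that your GTF matches the assembly version and chromosome names used for the STAR index.

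If unannotated genes still rank near the top after recounting, compare their sequences with rRNA. Soybean Wm82.a2 lists dozens of ribosomal DNA segments as genes, and these collect residual rRNA reads. Set any matches aside before normalizing, since uneven carryover can make them look regulated.

If you combine these with last year's libraries, count each set with its own strand setting and include kit as a batch term.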